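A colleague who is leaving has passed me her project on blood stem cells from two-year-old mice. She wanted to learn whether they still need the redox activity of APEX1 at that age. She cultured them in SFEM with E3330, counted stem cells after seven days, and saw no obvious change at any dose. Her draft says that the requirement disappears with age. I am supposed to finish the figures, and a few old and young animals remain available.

A stem cell count reflects what the surrounding cells secrete as well as what I add. In albumin-containing SFEM, rapidly differentiating cells release inflammatory cytokines, which might replace the basal interferon signaling that APEX1 redox activity supports. Young cells can look indifferent there too, even with extra drug. I can't attribute anything to age yet.

The essential experiment is a repeat in polyvinyl alcohol (PVA) medium, where those cytokines stay low. Each old or young mouse will supply vehicle and drug wells in both media. I'll titrate around 5 µM E3330 in PVA and confirm with 2 µM APX2009. I should plan enough replication to detect a loss of about half.

Using absolute stem cell numbers, I'll calculate log(drug/vehicle), compare media within each mouse, and then compare ages within PVA. Old cells might remain inflammatory in either medium, so I'll assay CCL5, IL-1β and IFN-β.

The cytokine explanation is less certain than the medium effect. Measuring free drug will show whether albumin reduces exposure. Her sentence about age comes out of the draft for now.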